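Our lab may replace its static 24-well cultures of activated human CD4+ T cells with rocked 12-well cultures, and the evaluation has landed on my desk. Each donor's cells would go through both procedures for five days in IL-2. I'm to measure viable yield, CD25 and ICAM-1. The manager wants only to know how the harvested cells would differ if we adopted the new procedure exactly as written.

Two things change together here, motion and well size, so do I need to separate them? I would if we meant to say what cell contact does. Rocked CD4+ cells can end up with less CD25 and ICAM-1 despite IL-2, with mixed findings across labs, and a claim about contact would need both checked in identical plates first.

But the manager is asking about the procedure as a whole. The wider wells and the rocking are both part of what we'd adopt. If the markers drop, that belongs in my answer whichever feature caused it, and an extra plate arm wouldn't alter the choice.

So the straightforward paired comparison is right. I'll activate each donor's cells in one pool, divide them between the two procedures and harvest on day five. I'll count viable cells and record each marker's intensity and percent positive. Then I'll hand over the within-donor ratios of new to current, with their average and spread, as the overall effect of switching.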